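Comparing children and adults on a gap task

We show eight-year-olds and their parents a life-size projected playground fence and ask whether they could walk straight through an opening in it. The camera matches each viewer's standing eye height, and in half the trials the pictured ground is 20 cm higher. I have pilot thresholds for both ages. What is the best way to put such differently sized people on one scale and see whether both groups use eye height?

Have every child and parent show you where their eye level appears to be at each ground level. Matching the camera to the body doesn't ensure that they see it at the vanishing point, and higher ground can pull it upward. If that pull differs with age, simply subtracting 20 cm could create a false developmental difference.

Once the gap judgments are finished, leave viewers standing in place and fix the opening at one width. Ask them to slide a thin horizontal line until it looks level with their eyes. Collect eight settings per scene, four descending and four ascending, with scenes in random order. Add blank-screen trials to catch response biases.

Measure from the bottom of the opening in that scene to the average setting. Multiply by simulated fence distance over screen distance to get subjective eye height, then divide the matching threshold by it.

Present that ratio alongside the geometric one, with intervals for the ground effect in each age group. Subjective scaling has only modest support, so check whether it holds in your children.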